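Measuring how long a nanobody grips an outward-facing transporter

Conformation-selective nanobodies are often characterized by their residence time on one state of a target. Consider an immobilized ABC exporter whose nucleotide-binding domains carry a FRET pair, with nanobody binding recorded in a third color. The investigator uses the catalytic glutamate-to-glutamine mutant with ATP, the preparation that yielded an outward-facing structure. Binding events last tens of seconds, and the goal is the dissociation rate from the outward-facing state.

Residence time gives that rate only if the target holds its shape. A mutant can be closed most of the time yet reopen every half minute, no later than wild type. If opening dislodges the nanobody, the apparent off-rate approaches k_off + 1/τ_closed and may chiefly describe the transporter.

Begin by characterizing the target without nanobody. Compare the mutant, untreated wild type, and wild type with 1 mM orthovanadate, maintaining 5 mM Mg-ATP and saturating substrate. Neither trap works for every transporter. Once occupancy plateaus, measure the closed fraction and closed dwells in recordings longer than the untreated dwell, setting aside and reporting molecules that never close. Estimate bleaching from permanent signal loss and apply 1/τ_closed = 1/τ_observed − k_bleach.

Adopt a trap only if its closures clearly outlast both those of untreated wild type and the binding events. Otherwise, divide departures during high FRET by total bound, closed time, censoring at opening, and subtract the nanobody dye's bleaching rate. Keep monitoring FRET in either case, since binding may itself stabilize closure.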